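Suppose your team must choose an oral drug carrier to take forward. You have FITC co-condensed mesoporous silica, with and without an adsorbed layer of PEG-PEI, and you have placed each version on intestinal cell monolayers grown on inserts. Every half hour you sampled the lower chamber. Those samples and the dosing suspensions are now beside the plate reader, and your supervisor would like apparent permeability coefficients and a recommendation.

Dissolve the particles before you calculate anything, and give each carrier its own calibration. Dilute each dosing suspension in transport medium, make standards, blanks and samples 1 M in NaOH, and leave them rocking overnight. Excite near 490 nm and collect near 520 nm. Subtract the blank and divide by the matching slope. Convert those concentrations to cumulative amounts, and permeability is the transport rate divided by membrane area and starting concentration.

Why go to this trouble? You might reason that a cationic layer repels protons and brightens fluorescein. In fact, coated particles can be around 5 to 20 times dimmer at neutral pH, possibly because PEI traps protons. Read them intact against bare standards, and their permeability shrinks by that same factor. You could discard your better carrier.

The evidence for that range is narrow, so measure your own ratio of blank-subtracted signals, coated over bare, at equal silica concentration.

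Finally, remember that a digest reports all the dye present. Before recommending anything, establish whether a faint signal below the cells is particles or leaked label.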